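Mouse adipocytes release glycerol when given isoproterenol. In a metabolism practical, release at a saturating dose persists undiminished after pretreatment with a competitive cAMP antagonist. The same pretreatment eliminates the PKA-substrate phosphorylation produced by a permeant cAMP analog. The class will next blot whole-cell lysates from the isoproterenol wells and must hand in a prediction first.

**1. What should the antagonist do to the isoproterenol bands?**

The best starting prediction is that it will remove part of their increase over basal. The analog control shows that the drug reaches PKA, although strong receptor stimulation can supply enough cAMP to overcome some of the competition.

**2. Why does normal glycerol release not imply normal phosphorylation?**

Spare capacity is specific to what is measured. Lipolysis may reach its ceiling with only some of the cell's PKA active. The blot adds up many substrates throughout the cell, so it can fade while glycerol output stays maximal.

**3. How should the class check this?**

They should match analog and isoproterenol doses for phosphorylation and compute 1 − A/B, where A and B are the increases over basal with and without antagonist. They should also run full isoproterenol curves for both readouts, looking for a rightward shift in glycerol release. The prediction is borrowed from limited smooth muscle evidence, so its size in fat cells needs measuring.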